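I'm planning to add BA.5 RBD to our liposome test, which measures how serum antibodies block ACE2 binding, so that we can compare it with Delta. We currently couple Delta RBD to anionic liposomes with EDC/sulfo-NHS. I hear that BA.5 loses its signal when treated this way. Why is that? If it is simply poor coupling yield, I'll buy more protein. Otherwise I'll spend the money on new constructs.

Direct coupling is responsible, since BA.5 binds ACE2 when attached through biotin, but the mechanism is unsettled. Low attachment, wrong orientation, unfolding and aggregation all remain possible. Extra protein is a poor bet, as even fivefold input leaves the liposomes only weakly captured by polyclonal antibodies.

Buy the constructs, giving both Delta and BA.5 the same C-terminal Avi-tag. Biotinylate with BirA, remove free biotin, confirm labeling, and load them equally onto portions of one streptavidin-liposome batch. For your inhibition test, use 25 ng/mL RBD with 1 µM lipid, trading some signal for sensitivity.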